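A membrane biochemist would naturally assume that artificial vesicles good enough for one tethering complex will suit its close relative. Yet yeast CORVET can appear inactive on a recipe that satisfies HOPS. It links membranes efficiently once the signalling lipid PI3P is raised to about a tenth of the total, in a suitable lipid background.

Neuroscientists meet something similar when they use a dilute "driver" to switch on fluorescence in scattered mouse neurons. The hippocampal dilution can leave the cerebellum's Purkinje cells unlit, probably because cell types differ in how much driver starts the process. With far more, some glow brightly.

Each recipe was fitted to an undemanding subject, and so makes a demanding one seem incapable.

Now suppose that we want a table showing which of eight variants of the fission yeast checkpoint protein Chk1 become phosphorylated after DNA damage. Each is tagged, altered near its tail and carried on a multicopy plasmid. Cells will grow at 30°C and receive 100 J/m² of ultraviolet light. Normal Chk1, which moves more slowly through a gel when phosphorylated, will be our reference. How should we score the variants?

It is tempting to choose whatever works for the reference, namely a slower band in crude extract. But normal Chk1 stands where HOPS and the hippocampus stood, and the variants may resemble their harder counterparts. Multicopy expression happens to reduce the share of Chk1 that shifts, and a mutation can leave too little to see. Our table would acquire false negatives. Unlike the earlier cases, the response would already be there, so it is the measurement that needs strengthening.

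Accept a clear induced shift as yes, but never enter no for a missing one, even when the reference shifts alongside. For those variants, capture Chk1 with an anti-tag antibody from about 10 mg of extract protein, with and without irradiation. Run two blots, one for phosphorylated serine 345 and one for the tag. Even a weak induced band counts if it repeats. Enter "no detectable S345 phosphorylation" only when the variant is recovered as well as the reference, the reference responds, and both empty vector and a mutant lacking that serine are blank.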